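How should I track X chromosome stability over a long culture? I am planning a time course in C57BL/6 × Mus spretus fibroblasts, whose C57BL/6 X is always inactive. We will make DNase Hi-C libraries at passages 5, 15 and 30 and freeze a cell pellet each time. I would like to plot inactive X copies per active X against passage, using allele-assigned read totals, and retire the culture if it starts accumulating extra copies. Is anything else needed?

Yes, you need to restrict the totals to trans pairs, meaning those whose ends lie on different chromosomes. With this assay and these cells, cis pairs lift the apparent inactive X (Xi) abundance by about 10–20%. A perfectly stable culture could look as though up to a fifth of its cells had an extra Xi. Normalizing to the whole genome leaves that excess in place, whereas dropping cis pairs brings a one-to-one culture to within a few percent of 1.

At each passage, take primary alignments with MAPQ of 30 or more, remove duplicates and keep the allele-assigned trans pairs. Count their ends and plot:

Xi/Xa = (C57BL/6 X ÷ spretus X) / (C57BL/6 genome ÷ spretus genome).

Look at every autosome's allelic ratio too, because aneuploidy acquired in culture can move the baseline. Plot the all-pairs value alongside, and sequence genomic DNA from your pellets. A small emerging subpopulation might escape the trans count, so let the DNA settle disagreements.

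Retire the culture for an X gain only when karyotyping or X-paint FISH confirms it.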